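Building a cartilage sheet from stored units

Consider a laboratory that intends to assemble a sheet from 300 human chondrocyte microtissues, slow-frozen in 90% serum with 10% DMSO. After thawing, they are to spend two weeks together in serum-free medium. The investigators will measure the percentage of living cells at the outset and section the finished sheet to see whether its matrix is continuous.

Immediate transfer to serum-free medium kills the cells at each microtissue's surface, although total viability remains fairly high. The resulting sheet stains less strongly and retains glycosaminoglycan-poor seams, probably where dead cells are caught between neighbours. Graded washing preserves nearly all the cells and improves staining. Work at 37 °C throughout. Rinse the DMSO from each thawed 1 mL vial with 10 mL of medium containing 90% fetal bovine serum, allow five minutes each in 50% and 10% serum, and wash into serum-free medium. Assemble the sheet only after this sequence.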